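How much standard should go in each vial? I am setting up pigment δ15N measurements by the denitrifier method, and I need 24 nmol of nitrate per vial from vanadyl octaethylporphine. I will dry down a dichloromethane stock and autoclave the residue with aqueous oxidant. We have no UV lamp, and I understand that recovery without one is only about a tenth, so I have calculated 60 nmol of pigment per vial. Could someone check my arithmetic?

Make your oxidant 0.05 M potassium persulfate in 0.5 M NaOH, and load only 6 nmol of pigment. This reagent converts nearly all the nitrogen in the dried standard without UV. With four nitrogen atoms per molecule, your 60 nmol would deliver about 240 nmol of nitrate, ten times your target.

The poor recovery you have heard about appears to belong to a less alkaline recipe. Decomposing that much persulfate consumes about 0.1 M hydroxide, so a weakly basic mixture has little to spare. That is the likely explanation, although the mechanism is unproven.

Dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH per 100 mL. Dry the aliquots completely in combusted vials, add about 1 mL, cap tightly, and start with 55 minutes at 120°C. Take blanks through everything.

Measure nitrate by chemiluminescence and confirm the yield as (moles of nitrate − moles of blank)/(4 × moles of pigment). Support for skipping UV is limited to pure standards, so borrow a lamp for natural extracts until irradiated and untreated splits agree in yield and δ15N.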